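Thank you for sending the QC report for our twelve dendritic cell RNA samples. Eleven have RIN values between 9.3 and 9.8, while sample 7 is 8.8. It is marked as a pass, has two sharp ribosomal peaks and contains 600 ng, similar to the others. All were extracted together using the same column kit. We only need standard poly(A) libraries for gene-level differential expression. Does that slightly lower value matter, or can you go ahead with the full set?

That slightly lower value doesn't matter, and we can go ahead with all twelve. A RIN of 8.8 is comfortably above the usual threshold of 7 to 8 for poly(A) libraries, the two sharp ribosomal peaks indicate intact RNA, and 600 ng is ample for a standard preparation. Differences this small are routine among samples extracted together, so there is no reason to re-extract sample 7 or change library type.

For gene-level differential expression, we suggest the following:

- All twelve should be prepared in one batch from the same input amount, then pooled and sequenced together.
- Stranded libraries with about 20 to 30 million reads per sample will be sufficient.
- Sample 7 can be analyzed exactly like the others, with no need to include RIN as a covariate.

If you haven't already sent the treatment group and donor for each sample, please add them to the sample sheet. Where the same donors appear across conditions, including donor in the model usually makes treatment effects much easier to detect.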